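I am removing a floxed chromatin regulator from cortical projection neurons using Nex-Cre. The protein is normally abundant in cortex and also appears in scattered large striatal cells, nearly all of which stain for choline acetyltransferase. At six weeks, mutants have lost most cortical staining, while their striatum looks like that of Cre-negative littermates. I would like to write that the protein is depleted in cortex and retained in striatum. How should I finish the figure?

Your reading is sound, and ordinary cell counts will complete the figure.

An expression pattern like yours causes trouble when the driver is BAC Camk2a-iCre. Despite its reputation as a projection neuron line, it recombines in roughly four fifths of striatal cholinergic interneurons, so a protein concentrated in those cells can largely vanish from striatum too. You used Nex-Cre, which in the forebrain targets glutamatergic neurons of pallial origin. Striatal cholinergic interneurons arise in the ventral telencephalon, outside that lineage. There is no expected interneuron deletion to account for and no reason to delay for extra breeding.

Choose sections at matching rostrocaudal levels and image both genotypes with identical settings. Have someone unaware of genotype count positive nuclei per square millimeter in cortex and dorsal striatum. Plot one value per mouse for each region, and give the mutant-to-control ratios with confidence intervals. The striatal ratio should lie near one. Place representative images beside the plots and describe the result as you proposed.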